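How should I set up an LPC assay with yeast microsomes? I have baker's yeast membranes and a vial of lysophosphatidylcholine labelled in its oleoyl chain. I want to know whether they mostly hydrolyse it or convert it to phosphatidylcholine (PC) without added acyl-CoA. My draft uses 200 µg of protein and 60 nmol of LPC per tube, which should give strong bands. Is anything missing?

**Best answer:** You are missing the amount of LPC already in those membranes. A large excess over that pool can shift the main product from PC to free fatty acid, so 60 nmol might determine your answer for you.

Isolate LPC from a membrane extract by TLC, then quantify its fatty acid methyl esters by gas chromatography against an internal standard. Multiply nmol/mg by 0.2 mg to get E, the pool per tube. Make your addition, A, equal to E or a little lower. If the bands are faint, use a higher specific activity.

Follow the reaction for about 15 minutes at 30 °C. Count diacylglycerol too, since new PC may end up there. With T as PC plus diacylglycerol counts and H as fatty acid counts, the transacylated share is T/(T + H). PC formed is roughly T/(2S) nmol, where S is stock counts per nmol multiplied by A/(A + E).

The evidence for the dose effect is thin and comes from seed membranes, so test 0.5, 1, 2 and 5 times E in your yeast.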